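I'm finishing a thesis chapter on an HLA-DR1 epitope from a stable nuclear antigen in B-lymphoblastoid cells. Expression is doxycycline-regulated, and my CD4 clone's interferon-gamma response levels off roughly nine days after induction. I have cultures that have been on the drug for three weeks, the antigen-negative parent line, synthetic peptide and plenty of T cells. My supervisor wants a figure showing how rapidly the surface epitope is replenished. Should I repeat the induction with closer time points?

Closer sampling would still include the days needed to accumulate antigen. Use your three-week cultures, remove the recognisable epitope with acid and watch it come back. Although class II is often considered resistant to washes of one to three minutes, a long, cold treatment can remove essentially all recognition without preventing later presentation.

1. Set aside unstripped cells. Keep doxycycline in both arms throughout reculture.
2. Wash the remainder in PBS and gently resuspend in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. **Leave them on ice for the full 20 minutes.**
3. Add excess complete medium to neutralise, then wash several times.
4. Take a sample from each arm straight away and reculture the rest. Reasonable further times are 4, 8, 12, 24, 48 and 72 hours.
5. As you collect each sample, fix it for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine and wash. Live targets would keep making complexes overnight. Process the parent line likewise.
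6. Begin with 100,000 targets and 2,000 T cells per well, and read interferon-gamma at 18 hours. Titrate peptide to confirm that your responses lie below saturation.
7. Calculate (stripped − parent)/(unstripped − parent) at every time and plot it against hours of reculture. The first value should be close to zero. Otherwise, adjust the acid exposure before interpreting the curve.
8. Assess viability after treatment and during reculture. Pulse some stripped cells with peptide to show that they can still stimulate the clone.

Those checks matter because the method rests on few class II epitopes and limited direct viability evidence. Label the figure as recovery of T cell recognition, since you will not have measured physical peptide loss. Your induction curve can remain in the chapter as the time needed to establish presentation.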